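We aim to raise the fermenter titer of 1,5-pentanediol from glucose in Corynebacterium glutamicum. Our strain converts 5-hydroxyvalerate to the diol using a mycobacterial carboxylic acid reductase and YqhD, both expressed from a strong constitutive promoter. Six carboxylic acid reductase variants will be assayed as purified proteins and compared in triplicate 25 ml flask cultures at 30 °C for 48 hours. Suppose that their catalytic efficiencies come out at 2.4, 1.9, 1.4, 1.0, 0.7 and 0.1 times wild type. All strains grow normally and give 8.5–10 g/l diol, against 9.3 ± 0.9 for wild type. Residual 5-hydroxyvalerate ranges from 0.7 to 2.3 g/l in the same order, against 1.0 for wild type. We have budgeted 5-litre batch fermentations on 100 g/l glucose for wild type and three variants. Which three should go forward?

The obvious choice is the three most efficient variants, which is right if reductase activity limits titer. The flasks give little support to that. A 24-fold range in efficiency leaves every titer within the wild-type spread of 9.3 ± 0.9 g/l, and even the weakest enzyme supports nearly full production.

The purified-protein ranking might simply not hold in cells, but residual 5-hydroxyvalerate rises as efficiency falls, so the differences do appear to register. They just have little effect on output. Converting all of the wild type's remaining 1.0 g/l would add only about 0.9 g/l of diol. Under this strong promoter, reductase capacity seems ample, and the limit probably lies elsewhere, such as precursor supply.

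The question is then whether that holds on 100 g/l glucose. Greater flux could make the reductase limiting, which earns the fastest variant a place. However, each turnover converts ATP to AMP, consumes NADPH and releases a reactive aldehyde, which YqhD needs further NADPH to remove. With more substrate, a fast reductase could outrun YqhD or drain cofactors, and a slower one could then give the higher titer. Normal growth argues against such a burden in flasks, but does not test the heavier load. This remains a risk, and the data cannot say which direction will win.

Taking 2.4, 1.9 and 1.4 would spend every run on one of those possibilities. The 0.1 variant is tempting to discard because it leaves the most precursor, yet it maintains titer and is the only substantial test of lower activity. The 1.0 variant duplicates wild-type efficiency, while 1.4 and 1.9 are bracketed by wild type and 2.4. The 0.7 variant offers a milder reduction in case 0.1 proves too slow at scale.

The variants to run alongside wild type are those at 2.4, 0.7 and 0.1 times its efficiency. Confidence is fairly high that both extremes belong in the set, moderate for the middle choice, and low as to which will give the highest titer.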